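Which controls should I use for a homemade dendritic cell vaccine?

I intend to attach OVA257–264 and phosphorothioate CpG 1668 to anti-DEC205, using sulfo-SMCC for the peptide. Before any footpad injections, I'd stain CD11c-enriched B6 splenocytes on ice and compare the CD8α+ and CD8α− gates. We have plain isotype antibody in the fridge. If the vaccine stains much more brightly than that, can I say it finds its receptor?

Load the isotype with the same cargo as your vaccine. Both of your cargoes bind mouse dendritic cells themselves, even on ice, so beating a plain isotype doesn't show that DEC205 was involved.

With OVA257–264 alone attached, anti-DEC205 picks up staining on CD8α− cells, though CD8α+ cells remain brighter, and the isotype conjugate stains both weakly. What the peptide attaches to is unsettled. Add CpG, and the targeted and isotype versions stain both populations almost identically.

I would proceed in this order.

1. Replace the short peptide. A genetic fusion with whole ovalbumin eliminates the peptide's off-target binding, as does coupling a 36-mer containing OVA257–264 and OVA323–339. For injections, choose the fusion on an antibody lacking Fc receptor binding, which delivers selectively in mice. The 36-mer's advantage is established only for binding in vitro.
2. Make targeted and isotype versions, each with and without CpG. Expect off-target binding to return when CpG goes onto the fusion.
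3. Divide the cells into four sets. Leave one untreated, and give the others 100 µg/ml unlabelled anti-DEC205, 15 µM free unmodified peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. These probe the receptor, peptide and CpG routes respectively.
4. After 15 minutes, add the labelled constructs on ice at a subsaturating 30 nM. Include cargo-free anti-DEC205 as the reference pattern, then wash and read both gates.
5. Look for a negative isotype and complete blockade by unlabelled antibody as evidence of selectivity. On CpG constructs, individual competitors work partly or not at all, so an unchanged signal can't rule a route out.

Don't throw away the CpG fusion because it stains broadly. Targeting still improves its cytotoxic T-cell priming, whereas with your original short-peptide-plus-CpG design the isotype primes better. Take the CpG fusion into mice beside its CpG-bearing isotype, and judge targeting by the difference in priming.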